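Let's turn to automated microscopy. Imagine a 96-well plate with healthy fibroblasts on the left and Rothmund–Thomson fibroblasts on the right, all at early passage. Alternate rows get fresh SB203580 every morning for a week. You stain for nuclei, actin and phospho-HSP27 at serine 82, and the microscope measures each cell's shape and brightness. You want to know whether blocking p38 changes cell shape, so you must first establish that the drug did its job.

Most of you would use the HSP27 channel. But follow the chain: p38 activates MK2, and MK2 phosphorylates HSP27. You are looking two steps downstream, at a serine that other kinases can also reach. The healthy wells may dim beautifully while the patient wells stay bright, even though p38 is blocked on both sides. The left half of your plate cannot vouch for the right.

So move one step closer. Grow companion dishes of every strain on the same schedule, lyse them while they are still dividing, and run a western for total MK2. Why a gel? Activated MK2 migrates more slowly, and a microscope cannot show you that. With good separation around 45 to 50 kilodaltons, vehicle gives you two bands. Successful inhibition removes the top one and spares the bottom one. If vehicle gives only one, you cannot call it either way.

We don't know what sustains HSP27 phosphorylation in these cells, and few strains have been examined. Trust your stain in a given strain only after you have seen it follow MK2, and never add more drug just to darken the wells.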